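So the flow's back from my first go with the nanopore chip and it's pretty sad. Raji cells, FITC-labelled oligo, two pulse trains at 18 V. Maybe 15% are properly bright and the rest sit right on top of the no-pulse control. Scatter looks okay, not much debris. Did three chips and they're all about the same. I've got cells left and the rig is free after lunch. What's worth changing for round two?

I'd change how the cells sit on the membrane first. A bright minority with everyone else at baseline suggests that delivery works, but only some cells are sealed over pores. Raji barely adhere, and three matching chips argue against a one-off fault.

- Improve contact by coating with 0.01% poly-L-lysine for 20 to 30 minutes and rinsing well, since excess binds oligo. Wash the cells into serum-free buffer, spin them onto the chip at about 150 to 200 g for five minutes in a swinging bucket, and pulse promptly without pipetting over them.

- Check the cell number, because anything in a second layer or outside the porous area gets little delivery. Aim for roughly 2,000 to 3,000 cells per square millimetre of active membrane, break up clumps, and look under the microscope.

- Make sure the whole underside is wet and free of bubbles, with the negative electrode on the oligo side.

- Try a modest voltage increase, say 22 to 24 V if the chip allows, as 18 V may only reach threshold in the best-seated cells. Leave the number of trains alone for now.

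After lunch, I'd run your original condition, a coated and spun sparse layer at 18 V, the same at the higher voltage, and a coated no-pulse control with oligo. If you can only spare two chips, run the coated condition at 18 V and unpulsed. Improvement at 18 V points to contact or crowding, while improvement only at higher voltage points to pulse strength.

Image each chip before harvesting. Large dark patches suggest bubbles or poor wetting, and a second look afterwards shows whether your brightest cells stayed stuck. Add a far-red viability dye after 20 to 30 minutes of recovery, since scatter can miss dead cells that take up oligo.

If nothing shifts, try longer pulses or gentle suction next time, with cuvette electroporation as the fallback. If your chips are plain polycarbonate, also test a thin alumina coating, which probably helps freshly spun cells seal, though that may not hold for Raji.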